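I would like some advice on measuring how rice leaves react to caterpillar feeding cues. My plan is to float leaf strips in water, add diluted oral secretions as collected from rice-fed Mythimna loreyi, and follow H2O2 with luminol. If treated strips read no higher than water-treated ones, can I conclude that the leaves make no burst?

Crude secretions from these caterpillars reduce luminol light even at 1:500, with no leaf present. A flat trace could therefore conceal a burst, and your water control, which lacks the interference, cannot tell you whether it does.

Dialyze the secretions at a 3.5 kDa cut-off and keep what stays in the tubing. Your conclusions will apply to this high-molecular-weight fraction. Add it at a final 1:100 to strips rested in sterile water, and measure these and water-treated strips before treatment and after one, three and five hours.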